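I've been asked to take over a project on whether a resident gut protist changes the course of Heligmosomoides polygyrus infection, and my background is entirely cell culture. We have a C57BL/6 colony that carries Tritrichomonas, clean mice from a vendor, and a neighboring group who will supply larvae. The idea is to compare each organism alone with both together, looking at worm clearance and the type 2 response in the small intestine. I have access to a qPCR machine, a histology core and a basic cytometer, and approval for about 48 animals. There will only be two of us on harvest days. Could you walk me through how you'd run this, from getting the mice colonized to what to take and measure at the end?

I'd colonize vendor mice with your colony's protist, since comparing the two stocks directly confounds it with microbiota. Use four donors, four practice animals and four groups of ten: neither organism, protist, worm and both. Choose females aged 6 to 8 weeks, with at least three cages per group.

- Confirm recipients are negative by fecal PCR. Purify cecal protists on 40/80% Percoll, ideally sort them, and gavage one million. Give controls vehicle and handle them first.
- Confirm colonization, then at three weeks gavage 200 L3 larvae, resuspending between mice. Have your neighbors teach gavage and worm counting.
- Count fecal eggs weekly from day 14 and harvest at day 28. C57BL/6 mice clear slowly, so expect differences in burden. Choose day 14 instead if the early response matters most.
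- Count adult worms throughout the small intestine before taking tissue, working quickly. Fix duodenum and ileum for DCLK1 and PAS staining, and put adjacent pieces in RNAlater for Il13, Dclk1 and Retnlb.
- Freeze about 150 mg of cecal contents for protist qPCR, since pellets can miss a fall in cecal load. The worm may or may not change that load, so plot ileal Dclk1 against it before attributing a weaker response in co-infected mice to immune suppression.
- Stain mesenteric nodes for viability, CD4 and GATA3. Skip lamina propria preparations, which survive poorly from wormy gut.

Stagger infections so you harvest eight mice daily, two per group, with one person dissecting and one processing. Count blind, and test for a protist by worm interaction in the immune readouts.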